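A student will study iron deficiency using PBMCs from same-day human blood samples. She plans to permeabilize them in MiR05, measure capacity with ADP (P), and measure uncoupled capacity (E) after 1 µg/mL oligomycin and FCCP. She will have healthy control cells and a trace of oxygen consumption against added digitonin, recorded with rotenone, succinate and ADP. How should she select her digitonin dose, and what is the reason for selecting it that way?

**1. How does such a trace arise, and what does it tell her?**

Digitonin opens the plasma membrane, giving succinate and ADP access to the mitochondria, so respiration rises. In fresh PBMCs, further additions bring it down again. Convention takes the turning point as the dose, but limited evidence indicates that this is more than PBMCs should receive. The trace contains no measurement of E, so it can only bracket doses.

**2. Why should she compare P with E, and how well is the reason understood?**

Their relationship changes with dose. Insufficient digitonin leaves P lower than E, too much makes E lower than P, and a large excess reduces both. Incomplete permeabilization is a possible explanation for low P. How extra digitonin reduces E is unknown. Oligomycin and FCCP could reduce it as well, so a low E alone cannot establish an overdose. The expectation that healthy PBMCs have equal P and E is itself a working assumption.

**3. What should she do at the bench?**

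She should prepare control cells promptly, with the delay that her study samples will have, and suspend them at 5 million/mL. She then splits them between a candidate dose and a lower one, starting in the region of 3–6 µg per million cells. Each portion receives digitonin, pyruvate and malate for about 15 minutes, then ADP, glutamate and succinate for P, and finally oligomycin and titrated FCCP for E.

Either rate being more than 20% below the other raises a flag, although agreement between two depressed rates is no success. She lowers the dose if E or both rates recover with less, and tries raising it if P lags well behind. If E lags at all doses, she first tries at most 50 nM oligomycin and checks for FCCP overshoot, then reassesses the dose. Flagged donors are retested at nearby doses without forcing a match. She selects the dose where the two capacities come closest while remaining high.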